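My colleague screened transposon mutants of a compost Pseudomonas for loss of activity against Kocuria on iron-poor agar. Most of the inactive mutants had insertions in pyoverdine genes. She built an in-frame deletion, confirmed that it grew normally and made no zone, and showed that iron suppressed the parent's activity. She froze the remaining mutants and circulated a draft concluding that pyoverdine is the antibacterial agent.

The genetics is sound, but the draft goes beyond it. It treats iron suppression as independent confirmation, although iron turns off the very pathway she deleted. A second product that needs this pathway would give all the same observations.

The main omission is a test of pyoverdine itself. She should capture it from filtered supernatant on C18, wash with water, elute with 70% acetonitrile, remove the solvent and confirm purity by HPLC. She should then challenge Kocuria on the original agar at doses around the parent's output, including iron-saturated and solvent controls. Slight inhibition would leave a strong zone unexplained.

The frozen mutants deserve attention too. Any that make normal amounts of pyoverdine yet fail to inhibit would argue that it is insufficient. So would a low-iron medium yielding pigment without activity, provided the extracts are compared on one agar.

To keep her conclusion, she needs realistic doses to reproduce the zone and activity to follow pyoverdine through fractionation. At present, the draft should report an unidentified inhibitor whose effect requires the gene and low iron.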